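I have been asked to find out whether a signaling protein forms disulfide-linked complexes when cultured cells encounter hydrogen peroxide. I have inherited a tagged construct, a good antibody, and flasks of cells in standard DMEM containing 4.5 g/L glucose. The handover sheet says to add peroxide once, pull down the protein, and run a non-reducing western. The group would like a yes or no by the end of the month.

Would I believe a blank blot? With this much glucose, I would not. The cells may make enough NADPH to undo disulfides as they form. For p53 in HEK293T cells, culture glucose can decide between almost nothing and a diamide-sized signal. That evidence is narrow and the mechanism unproven, so I need to compare both media for my protein.

My first job is therefore to move half the cultures into 1 g/L DMEM, trying overnight and several days, and to keep them in it during treatment. Simply dosing in PBS would be quicker, but it does not rescue cells grown in high glucose.

Each medium gets an untreated dish, a peroxide titration harvested early, and 200 µM diamide for 15 minutes. I will block with 100 mM N-ethylmaleimide in PBS for five minutes at 37°C, lyse with 100 mM iodoacetamide, and run each pull-down with and without reductant. If only diamide gives reducible bands, I will check phospho-CHK2 and try glucose oxidase. My answer will state the glucose concentration.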